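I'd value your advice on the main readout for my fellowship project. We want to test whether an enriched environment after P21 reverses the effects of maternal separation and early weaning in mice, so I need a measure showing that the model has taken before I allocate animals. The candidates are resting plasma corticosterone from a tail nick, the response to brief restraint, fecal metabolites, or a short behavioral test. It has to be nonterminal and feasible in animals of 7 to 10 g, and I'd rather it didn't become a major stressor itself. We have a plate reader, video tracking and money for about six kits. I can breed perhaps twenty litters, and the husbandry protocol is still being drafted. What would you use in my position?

I'd use a 10-minute open field at P21, with center time as the prespecified readout and distance and body weight alongside. It is mild, costs no kits and measures something you can follow after enrichment. Test under dim, even light, before controls are weaned.

Treat it as a check on the group, since none of these measures reliably identifies affected individuals. Selecting "responders" also lets regression to the mean masquerade as rescue. Aim for ten litters per rearing condition, randomize littermates within sex to enriched or standard housing, and account for litter in the analysis.

As for the hormones:

- Restraint response is the best endocrine option, but it is a stressor, so use littermates outside the main study. Take 10 to 15 µL of blood before and after 15 minutes of restraint.
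- Resting corticosterone needs sampling within two to three minutes of touching the cage, and whether it rises can depend on the weaning diet. Specify moistened complete chow in your protocol and expect little or no rise. Low-protein recovery gel alone can raise it but stunts growth, so enrichment would be tested against nutritional stress too.
- Fecal metabolites suit repeated monitoring, but need a validated assay, and early weaning changes diet.

One pup per sex per litter, sampled twice in duplicate, needs about three kits, leaving three for adulthood.

The behavioral phenotype is better established in adults, so a null at P21 needn't mean failure. Write a pilot on your chosen diet, followed to about P60, into your protocol, and reserve the elevated plus maze for the final test.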